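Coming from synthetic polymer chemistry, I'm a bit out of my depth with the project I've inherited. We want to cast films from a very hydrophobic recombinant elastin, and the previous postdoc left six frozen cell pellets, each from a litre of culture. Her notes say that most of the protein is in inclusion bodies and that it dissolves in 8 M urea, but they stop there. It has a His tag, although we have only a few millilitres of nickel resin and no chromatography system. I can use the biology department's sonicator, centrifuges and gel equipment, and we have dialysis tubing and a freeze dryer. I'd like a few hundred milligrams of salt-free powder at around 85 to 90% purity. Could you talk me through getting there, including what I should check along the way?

I'd wash the inclusion bodies, dissolve them in urea, dialyse against water and freeze dry. Washing often gives the purity you need, whereas your resin would bind only tens of milligrams per run. Take one pellet through first, saving every fraction.

1. Thaw it in 30 ml of 50 mM Tris, 100 mM NaCl, pH 8. Add 0.5 mg/ml lysozyme, DNase and 2 mM magnesium chloride, and leave for 30 minutes.
2. Sonicate on ice for about five minutes of total pulse time, until no longer stringy. Spin at 15,000 g for 20 minutes and keep the pellet.
3. Wash twice in 30 ml of buffer with 1% Triton X-100, once with 1 M NaCl, and twice with water. Disperse completely each time, as this largely determines purity. Work at room temperature, because elastins can dissolve in the cold.
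4. Dissolve in 20 ml of fresh, buffered 8 M urea for a few hours, adding 10 mM DTT if it contains cysteine. Don't heat it, since urea then modifies amines. Spin and keep the supernatant.
5. Run the fractions on SDS-PAGE, looking for one dominant band. Elastins can run high and stain poorly with Coomassie, so try copper staining if it's faint. An A260/A280 ratio above about 1 suggests nucleic acid, provided your protein has aromatic residues, and calls for more DNase and salt washing.
6. Dialyse against 4 litres of cold water, with five or six changes over three days, using a cutoff well below the protein's mass. Precipitation is fine, so freeze dry the bag's entire contents.
7. Weigh it and check by FTIR or NMR for urea and Triton, and by TGA for water and ash.

About 50 mg from this pellet puts you on track. If purity falls short, add a 2 M urea wash, checking that it doesn't extract your product. If the urea-free protein mostly dissolves in ice-cold water, you can also use its LCST behaviour. Spin out contaminants at 4°C and about 17,000 g, warm the supernatant until milky, and collect the elastin with a 20 minute spin at 25°C. Start with just two minutes for the cold spin and check its pellet on a gel, since very hydrophobic elastins can begin aggregating even at 4°C and longer spins then lose more. Otherwise, fall back on repeated nickel runs in urea. Cast a small trial film before processing the other five.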